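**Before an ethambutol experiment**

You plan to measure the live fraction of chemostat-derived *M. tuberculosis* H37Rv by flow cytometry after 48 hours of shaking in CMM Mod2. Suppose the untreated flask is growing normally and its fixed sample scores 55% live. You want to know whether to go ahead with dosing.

Hold off. Such cultures give about 90–95% calcein-only events with calcein violet-AM and Sytox green, so neither the envelope nor fixation after staining excuses 55%.

Repeat with newly dissolved calcein, adding both dyes before the fixative. Look for clumps and verify the inoculation date, because the fraction declines after about four days. Reset the calcein threshold on unstained cells, the live gate on stained young cells and the dead gate on stained heat-killed cells. Dose when young, killed and equally mixed samples score roughly 90%, almost zero and 50% live.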